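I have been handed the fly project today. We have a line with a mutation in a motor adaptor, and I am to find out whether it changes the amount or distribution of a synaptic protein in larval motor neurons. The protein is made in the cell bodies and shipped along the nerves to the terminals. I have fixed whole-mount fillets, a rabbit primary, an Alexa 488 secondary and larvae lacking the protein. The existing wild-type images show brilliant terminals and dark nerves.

Images like these arise because terminals accumulate protein, while the nerve holds only what is passing through. A conjugated secondary puts few fluorophores on each target, so the traveling pool can be invisible. A weakened motor might still fill the terminals, and I would then call the genotypes identical. I cannot see a loss from nerves that are already dark in wild type, so I need detection chosen for the nerves. That means enzymatic amplification.

After the primary, I will start with this plan:

1. I will give five 30-minute washes in PBS with 0.01% Tween-20, postfix in 4% paraformaldehyde for 20 minutes, rinse and reblock.
2. I will apply biotinylated anti-rabbit at 1:250 overnight at 4°C and repeat the washes.
3. I will premix avidin and biotinylated peroxidase, each 1:100 in azide-free block, for 20 minutes, apply it for 25 minutes, and give at least four 5-minute washes.
4. I will develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer.
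5. I will stop and wash repeatedly with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20.
6. I will mount in antifade and take roughly 0.8 µm confocal sections through the cells.

Wild type goes first, so I can tune antibody dilution and development until the nerves clear background without the reaction plateauing. Then every genotype gets identical treatment. Signal must drop in larvae lacking the protein, and omitting the primary will expose secondary binding or endogenous biotin and peroxidase.

I will score terminals separately on parallel Alexa 488 fillets. Tyramide is nonlinear and blurs fine puncta, so I will report relative differences without fold changes or vesicle counts. Support for this approach is qualitative and comes from another tissue, so I need to compare both stains myself.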